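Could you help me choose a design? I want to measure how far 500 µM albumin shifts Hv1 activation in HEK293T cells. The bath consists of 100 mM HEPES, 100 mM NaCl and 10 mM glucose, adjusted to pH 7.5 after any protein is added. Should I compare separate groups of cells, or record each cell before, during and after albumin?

Albumin changing the pH would be most people's concern, but your final adjustment covers that.

Both designs rest on a single reference solution, and a reference that stimulates the system can use up the response before treatment begins. With Hv1 in these cells, that happens when external EGTA or EDTA shifts activation by about −40 mV, so that albumin seems inactive. It takes a chelator in the bath, though, and your recipe has none. Your baseline leaves room for the full response.

Choose on ordinary grounds, then, and record each cell before, during and after. Pairing removes variation between cells, and washout tests reversibility. Keep your bath, hold at −60 mV, apply 1.5 s steps up to +60 mV, and expect a shift near −45 mV.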